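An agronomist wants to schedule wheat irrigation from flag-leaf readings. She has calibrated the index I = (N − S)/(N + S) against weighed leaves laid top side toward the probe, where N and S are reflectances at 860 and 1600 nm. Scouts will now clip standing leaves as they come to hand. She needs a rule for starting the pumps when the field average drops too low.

Reflectance depends on scattering as well as water absorption. Flipping a leaf to its underside leaves its water unchanged, but typically raises N and lowers S, probably through structure or composition. The stronger water bands actually favor the top.

Since I = (1 − S/N)/(1 + S/N), a smaller S/N raises I. Underside readings therefore overstate water on her calibration and delay irrigation.

It follows that her threshold requires top-side readings. To accept either side, she should recalibrate using PROSPECT-fitted water thickness, first verifying that paired differences are negligible in wet and dry plants.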